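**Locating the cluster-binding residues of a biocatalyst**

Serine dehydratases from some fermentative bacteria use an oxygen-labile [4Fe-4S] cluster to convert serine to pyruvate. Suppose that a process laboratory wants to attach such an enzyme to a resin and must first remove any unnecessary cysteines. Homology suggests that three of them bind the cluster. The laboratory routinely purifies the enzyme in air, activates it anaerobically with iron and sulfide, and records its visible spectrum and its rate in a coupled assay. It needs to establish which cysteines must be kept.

Variants should be compared both before and after activation, and the suspected ligands should be removed in combination as well as singly. Activation is a chemical reconstitution, and its generous conditions can apparently load a site that has lost one of its three cysteines. Such a variant may look almost normal and keep around two-thirds of its activity. A screen of activated single variants could therefore approve a catalyst that holds its cluster poorly.

1. **Build the full series.** Prepare each single alanine variant, each pairwise double and the triple. Treat the triple as the candidate cluster-free control, and check folding, for example by circular dichroism.
2. **Measure before activation.** Give all samples the same air exposure and scan them as soon as they are purified. Relative occupancy is the variant's A410/A280 divided by the wild type's A410/A280. This is where a single substitution is most visible in the spectrum.
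3. **Measure after activation.** Reconstitute identically, desalt, and scan at equal concentrations. The treated triple shows how much absorbance is nonspecific.
4. **Compare rates.** Start with equal protein and a common axis, using enough replicates to resolve a 30% loss. Add more variant only if a pilot signal is weak. Titrate enzyme and time, since a nonlinear assay can compress differences.
5. **Test neighbors.** Replace any nearby cysteine alone and with the adjacent ligand. A steep further loss suggests that it can act as a substitute.
6. **Identify the cluster.** Use iron and sulfide analysis and EPR, because absorbance does not establish cluster type.

Low initial occupancy, together with deepening losses from single to double to triple, supports keeping a cysteine even when its single variant works well. This tolerance is documented in few proteins, and many iron-sulfur enzymes lack it, so the series must decide each case. Activity recovered in vitro does not show that a variant would work in a whole-cell process.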